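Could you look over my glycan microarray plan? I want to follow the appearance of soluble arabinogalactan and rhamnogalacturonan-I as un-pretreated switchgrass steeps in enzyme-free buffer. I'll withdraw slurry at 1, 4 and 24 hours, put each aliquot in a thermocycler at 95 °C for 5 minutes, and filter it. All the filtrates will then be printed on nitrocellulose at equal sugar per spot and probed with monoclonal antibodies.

Drop the thermocycler step. Heating this kind of slurry substantially lowers both of your target signals in ELISAs loaded by sugar, and I would expect an antibody array of the same liquids to suffer too. With every time point heated, you would have no reference to expose the loss.

You have no added enzyme to inactivate anyway. Chill each aliquot as you take it, promptly remove the solids in the cold, and freeze the liquid. When the series is complete, thaw the samples together, measure their sugar, and print the array from those unheated filtrates.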